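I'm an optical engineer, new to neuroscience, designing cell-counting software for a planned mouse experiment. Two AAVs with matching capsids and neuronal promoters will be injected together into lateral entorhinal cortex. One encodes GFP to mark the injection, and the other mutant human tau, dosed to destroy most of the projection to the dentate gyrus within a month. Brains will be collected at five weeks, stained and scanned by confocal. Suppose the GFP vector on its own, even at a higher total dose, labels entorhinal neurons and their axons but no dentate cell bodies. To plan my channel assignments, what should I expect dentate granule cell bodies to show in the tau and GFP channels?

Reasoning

What is the textbook expectation? Entorhinal axons contact granule cell dendrites. Human tau can pass between connected neurons, while GFP stays in the cells that received the virus. That would make granule cell bodies tau positive and GFP negative.

What does that rely on? The GFP must stay inside intact neurons. Your GFP-only result supports this for a healthy projection. But the tau dose is meant to destroy most of that projection, and you collect tissue afterwards. Dying terminals will shed their contents right beside granule cell dendrites. Those contents include GFP, and possibly vector material. I see no reason to assume that only tau would be taken up.

Could the virus simply leak into the dentate, or cross synapses unaided? The higher-dose control makes both unlikely, since the capsids and promoters match. It does not test transfer during degeneration. Could debris fool the software? Yes, but the entorhinal terminals lie in the molecular layer, apart from the packed granule cell bodies. Confocal sectioning should separate most of it. Microglia that have eaten debris could still look like labelled cells.

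How sure can I be? Human tau in some granule cell bodies seems likely. GFP is less certain, because transferred protein may be diluted or degraded. Still, staining for GFP could reveal small amounts, and I would not build software that assumes its absence.

I would plan for tau in a subset of granule cells, with a real chance of GFP in those or neighbouring cells, probably dimmer than at the injection site. Segment cell bodies using separate nuclear and neuronal marker channels. Then score tau and GFP independently, allowing all four combinations. Do not use GFP to reject a granule cell as directly infected, or a brain as a missed injection.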